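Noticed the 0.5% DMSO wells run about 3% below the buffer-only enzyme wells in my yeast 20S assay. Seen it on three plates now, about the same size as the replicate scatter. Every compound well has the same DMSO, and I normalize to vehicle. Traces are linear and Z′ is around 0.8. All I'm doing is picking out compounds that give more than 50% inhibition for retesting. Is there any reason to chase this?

No, I'd carry on screening. A 3% drop at 0.5% DMSO is consistent with a small solvent effect, and seeing it on three plates just suggests that it's reproducible. Because every compound well has the same DMSO and you normalize to vehicle, it's already accounted for. Even uncorrected, it would only turn 50% inhibition into about 51.5%, and with linear traces and a Z′ around 0.8 you have plenty of room to pick out hits.

Keep using the DMSO wells as your 100% activity reference and for calculating Z′, and hold the DMSO at 0.5% across the dilution series when you retest. I'd only revisit it if the gap grew well beyond the replicate scatter or Z′ started falling, in which case a fresh bottle of DMSO and a dispensing check would be the first steps.

Your effort is better spent on the hits. If you have capacity, take forward compounds just under the cutoff too, say from 45%, since ordinary scatter will move a few across the line. At retest, check each against the free fluorophore to catch quenchers, which can look just like inhibitors.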